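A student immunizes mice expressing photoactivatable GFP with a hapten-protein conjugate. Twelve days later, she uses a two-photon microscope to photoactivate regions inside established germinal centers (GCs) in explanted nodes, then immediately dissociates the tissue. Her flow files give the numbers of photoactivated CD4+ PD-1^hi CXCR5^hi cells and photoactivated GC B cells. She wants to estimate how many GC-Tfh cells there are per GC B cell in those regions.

Let H be the number of T cells in the high gate. In a whole node, H = G + E, where G counts GC-Tfh cells and E counts earlier cells with the same surface markers but only the intermediate Bcl6 induced by priming.

Before GCs form, G is zero even though H may be substantial. Equating H with G then gives a false early onset. Resolving that ambiguity takes Bcl6 intensity and independent evidence of GCs.

In this experiment, a cell is counted only if it was illuminated inside an established GC. Cells from a pre-GC response were never marked, so E is negligible and H ≈ G. The ordinary calculation follows directly. With B as the number of photoactivated GC B cells,

GC-Tfh cells per GC B cell = G / B ≈ H / B.

She should compute H / B for each mouse and summarize across mice, with no staging correction. Agreement between surface phenotype and stage varies among laboratories, so she should check it before extending this gate to unmarked cells.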